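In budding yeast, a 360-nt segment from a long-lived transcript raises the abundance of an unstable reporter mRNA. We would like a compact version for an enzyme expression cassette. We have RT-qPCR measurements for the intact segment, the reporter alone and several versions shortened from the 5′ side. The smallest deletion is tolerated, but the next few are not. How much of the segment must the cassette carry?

Start with what produces the signal. The reporter alone gives a baseline B, and the intact segment gives F. A construct giving X therefore retains the fraction (X − B)/(F − B) of the segment's effect.

A high value requires both that sufficient sequence is present and that its surroundings let it work. Success establishes both conditions, so the deleted sequence is dispensable in that context. Failure cannot tell us which condition was lost.

Now suppose an unnecessary hairpin precedes the core. Deleting its first arm frees the second, which might pair with the core. Every deletion leaving enough of that arm could fail, in every replicate. Once both arms are gone, the core could work again. Activity therefore need not fall steadily with length, and consecutive failures cannot fix a boundary.

The procedure follows from this. Predict or probe the fold, then distribute endpoints across the segment so that some remove entire domains. Cluster several, 5–10 nt apart, just past each domain's inner edge. Lacking a trustworthy fold, cut every 20–25 nt. Score each construct with the fraction above, using control variability to set a threshold.

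Because success is the unambiguous outcome, the shortest reproducibly active construct sets the provisional boundary, ideally with active neighbors. Finish only when further cuts remain inactive, including one that removes the next whole domain.

Each end might compensate for the other, so map both and test the trims together. Confirm that blocking the relevant decay route raises the bare reporter but not the protected one. Then mutate the core, comparing internal deletions with same-length scrambles and with length added back at either end. Rescue implicates length or spacing. Finally, test both core and intact segment in the cassette, where flanks may be needed.

This argument shows that recovery is possible. Direct evidence is limited, and the folding explanation is untested. If your deeper deletions all fail, keep the conventional boundary.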